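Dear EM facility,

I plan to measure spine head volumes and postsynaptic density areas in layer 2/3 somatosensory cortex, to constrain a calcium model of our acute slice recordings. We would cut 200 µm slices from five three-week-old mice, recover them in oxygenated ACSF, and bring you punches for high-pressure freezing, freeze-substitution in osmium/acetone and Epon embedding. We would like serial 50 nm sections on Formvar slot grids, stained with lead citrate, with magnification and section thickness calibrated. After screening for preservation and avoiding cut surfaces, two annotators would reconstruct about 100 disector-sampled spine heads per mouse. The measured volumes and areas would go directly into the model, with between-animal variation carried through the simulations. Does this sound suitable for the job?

Let's start with what the numbers must represent, which is spines in an acute slice. Slicing and recovery can change spine number and shape, and that would matter if we wanted the intact brain. Here the model describes slice recordings, so recovered slices are the appropriate material.

Next we ask whether preparation changes the dimensions, since they enter the model directly. Aldehyde fixation followed by room-temperature dehydration can distort tissue appreciably. High-pressure freezing immobilizes it within milliseconds, and substitution removes water while it is cold. Some dimensional change in resin remains possible, but we have no basis for borrowing a shrinkage correction from conventional processing.

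Ice is the more serious concern. A 200 µm slice is near the practical freezing limit, and the best freezing occurs toward the faces, where blade damage is worst. We may therefore find only a narrow usable band. However, ice damage shows up as reticulated cytoplasm and distorted membranes, and you already screen preservation and avoid cut surfaces. At roughly one spine per cubic micrometer, we need little good neuropil to find a hundred, so the likely cost is discarded punches.

Then we come to measurement. A head roughly 0.4 µm across spans about eight sections, enough for a useful reconstruction. Thin necks would be harder, but you are not measuring them. Osmium and lead should reveal membranes and postsynaptic densities, and weak contrast would be evident during screening. Calibrating thickness and magnification addresses the main scale errors, while disector sampling avoids favoring large heads simply because they appear in more sections.

I would go ahead as planned. The preparation matches what you are modeling, and the main artifacts are either limited by the method or visible at screening. I am fairly confident that the measurements will suit the job, with the remaining risk lying more in the yield of well-frozen tissue than in misleading values.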